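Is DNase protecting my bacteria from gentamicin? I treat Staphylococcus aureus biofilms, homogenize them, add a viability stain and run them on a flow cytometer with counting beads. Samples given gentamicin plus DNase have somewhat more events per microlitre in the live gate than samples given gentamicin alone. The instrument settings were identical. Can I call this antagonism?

Calling it antagonism could mistake more particles for more survivors. A cytometer records a clump as one event, and DNase can break up clumps your homogenizer missed. Live events can then rise even while living cells decline.

Run DNase alone against vehicle to see whether events increase without gentramicin. Check all four suspensions under a microscope, since scatter alone is ambiguous. If aggregation differs, remove the drug, disperse every sample to matching particle sizes and recount. Verify on a dispersed culture that this step alters neither viability nor staining. Until then, benefit and harm both remain unproven.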